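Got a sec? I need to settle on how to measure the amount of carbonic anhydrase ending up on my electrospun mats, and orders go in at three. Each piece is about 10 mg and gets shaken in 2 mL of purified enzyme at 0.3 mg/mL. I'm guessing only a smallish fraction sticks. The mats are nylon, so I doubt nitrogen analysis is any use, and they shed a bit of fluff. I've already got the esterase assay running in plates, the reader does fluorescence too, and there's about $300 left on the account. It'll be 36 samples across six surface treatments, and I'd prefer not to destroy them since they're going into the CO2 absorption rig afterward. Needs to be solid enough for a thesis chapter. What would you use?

I'd use BCA directly on spare pieces of mat, so order a standard BCA kit, which should fit your budget. It consumes those pieces, but your rig samples stay intact. You offer only 600 µg per mat, so if 5% sticks, measuring depletion means finding a 15 µg/mL drop from 300, which is easily lost in assay error and wash corrections. The same 30 µg is comfortably measurable on the solid.

1. Prepare at least three extra pieces per treatment alongside the rig samples. If material is short, use weighed offcuts of 2 to 3 mg, and order Micro BCA instead.
2. Wash until no more protein comes off, then move the pieces to fresh tubes so that enzyme on the walls isn't counted.
3. Include enzyme-free blanks for all six treatments. Coatings such as polydopamine and polyethyleneimine can interfere strongly, so test these first.
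4. Submerge each piece in 1 mL of working reagent and shake at 60 °C for 30 minutes, or an hour for Micro BCA. Cool, spin out the fluff and read the clear liquid at 562 nm.
5. Run standards of your own carbonic anhydrase alongside, covering about 0 to 50 µg per tube, or 0 to 20 for Micro BCA. Spike a blank mat from each treatment to check recovery, since nylon may retain some color.

Report micrograms of enzyme per milligram of dry mat, with the scatter between independently loaded pieces. Bound protein can respond somewhat differently from dissolved standards, so state that in your methods.

If a treatment overwhelms the blank, send that one for amino acid analysis, asking about price and nylon interference first. If uptake exceeds about 20%, BCA on spun supernatants and washes becomes good enough and gives you a value for each actual mat, so save those liquids. Don't estimate loading from their loss of esterase activity, because shaking with a mat may inactivate dissolved enzyme and inflate the figure, even if a mat-free control is stable. You can still run your esterase assay on the intact rig pieces, though nylon takes up nitrophenol, so check product recovery.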